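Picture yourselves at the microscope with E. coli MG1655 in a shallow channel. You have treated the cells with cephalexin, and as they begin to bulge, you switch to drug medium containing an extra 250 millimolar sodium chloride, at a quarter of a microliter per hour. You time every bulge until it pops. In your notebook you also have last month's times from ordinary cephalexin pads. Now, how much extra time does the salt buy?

Bulges burst because they grow. Even your trickle can break one off its cell, and then it stops growing and just sits there while your clock runs. Compare with pads, and salt gets the credit. So repeat the run, keeping the channel, flow, drug and switch, but omit the extra salt. That is your baseline. Whenever you see a gap or independent motion, score detachment as a competing outcome. Show me its frequency, and lifetimes with and without it. We don't know how much delay detachment explains, so check whether your longest survivors separated and stopped growing.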